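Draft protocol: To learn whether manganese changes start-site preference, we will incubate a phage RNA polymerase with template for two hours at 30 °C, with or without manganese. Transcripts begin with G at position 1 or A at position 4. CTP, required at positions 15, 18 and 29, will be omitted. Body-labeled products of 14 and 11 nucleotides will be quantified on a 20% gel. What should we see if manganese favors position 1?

Comments: The draft identifies each product by a single property, its length. Whenever different molecules agree in the one property measured, their combined signal gets credited to the one expected. Microbiologists meet this when a circular plasmid, cut open, lands on the gel band of a similarly sized linear plasmid, and two are counted as one.

Here, a chain begun at 4 that slips past 15 will halt at 18, making it 14 nucleotides long. You should see a stronger long band if manganese favors position 1, but also if it merely encourages misincorporation. Lost accuracy could be reported as changed preference.

An omission stop can leak, so the long band gives only an upper bound on upstream initiation until its 5′ end is identified. Please add these steps.

1. Under each metal condition, label separate reactions with γ-32P ATP and γ-32P GTP, which mark only the 5′ end. Skip phosphatase treatment.
2. Include inactive polymerase to control for label transfer by kinases.
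3. Look for ATP label at 14 nucleotides, which reveals read-through.
4. Use that lane's long-to-short ratio to subtract read-through, separately for each condition, before comparing starts.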